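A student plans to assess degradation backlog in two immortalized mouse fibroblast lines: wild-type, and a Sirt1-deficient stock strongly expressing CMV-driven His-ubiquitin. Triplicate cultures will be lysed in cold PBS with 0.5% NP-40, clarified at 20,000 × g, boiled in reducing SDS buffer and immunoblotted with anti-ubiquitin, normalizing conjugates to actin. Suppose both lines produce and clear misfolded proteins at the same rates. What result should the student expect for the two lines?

Conjugate abundance depends on ubiquitin supply as well as on substrate production and clearance. Anti-ubiquitin detects both endogenous and His-tagged ubiquitin, and only the Sirt1-deficient line has the extra supply. Strong expression enlarges the free pool and tends to increase conjugation, including on proteins not destined for degradation. Actin normalization corrects only for loading, so this difference remains. Assessing backlog would require lines matched for ubiquitin expression, ideally with a degradation chase.

The student should therefore expect more free ubiquitin and probably a stronger conjugate smear in the Sirt1-deficient line, despite identical clearance. This would reflect the transgene and would not demonstrate a backlog.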